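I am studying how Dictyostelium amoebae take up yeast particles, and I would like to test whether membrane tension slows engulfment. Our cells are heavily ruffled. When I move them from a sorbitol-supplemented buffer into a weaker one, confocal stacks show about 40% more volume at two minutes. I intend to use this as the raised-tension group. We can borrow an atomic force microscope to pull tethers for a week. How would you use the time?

Spend the week finding out whether that group has raised tension at all. Ruffled cells can apparently unfold spare membrane with little change in tension, so the extra volume does not establish it.

Begin with the area budget. Treating a cell as roughly spherical gives A/A₀ = (V/V₀)^(2/3), and 1.4^(2/3) is about 1.25. If the accessible reserve comfortably exceeds 25%, your starting prediction should be unchanged tether force. That expectation comes from neutrophil-like cells, and even there laboratories disagree. You need to test it in your amoebae.

Next, collect paired forces, measuring each cell before and after the buffer change. Interleave cells that receive fresh buffer of the original strength. Take volume stacks on the same substrate and schedule. Timing matters because the contractile vacuole expels water, so cover the period in which you score uptake.

Use the first day's variability to set the sample size. Choose the smallest force increase that would matter for engulfment, and plan enough pairs for a confidence interval to rule it out if force is steady. Include a treatment that should lower force, such as disrupting the actin cortex, to demonstrate sensitivity. A nonsignificant difference alone leaves small or fleeting increases possible.

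Convert each force F with T = F²/(8π²κ), where κ is bending rigidity. At fixed κ, squaring the force ratio gives the tension ratio. This apparent tension includes attachment of membrane to cortex. Keep the pulling protocol identical throughout.

If you find a plateau, lower the osmolarity in further steps and look for a condition in which force climbs while cells remain intact.

Finally, run the uptake assay in that condition and compare it with an independent deformation, such as confinement under agarose. If uptake changes where force does not, consider shape, curvature or osmotic stress, and describe that group simply as swollen.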